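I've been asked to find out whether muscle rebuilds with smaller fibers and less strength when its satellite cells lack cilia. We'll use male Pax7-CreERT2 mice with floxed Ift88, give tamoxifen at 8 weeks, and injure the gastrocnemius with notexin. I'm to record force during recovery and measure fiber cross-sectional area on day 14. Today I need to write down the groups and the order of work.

Muscle stem cells with one Ift88 copy are not equivalent to wild type. In young males on this protocol, ciliation and recovered force both land between normal and knockout values. If I took the customary Cre-positive flox/+ controls, or merged them with +/+, I would lower my reference and hide part of the knockout deficit. I don't know that fiber area behaves the same way, but I can't treat partly affected mice as normal.

1. I'll breed flox/+ to flox/+, with Cre from one parent. This matters most, because a flox/flox parent cannot give me +/+ littermates.
2. I'll give Cre-positive males of all three genotypes identical tamoxifen treatment. The +/+ mice will be controls, and flox/+ will be a partial-loss group.
3. From at least four mice per genotype, I'll isolate uninjured myofibers and stain for PAX7 and detyrosinated tubulin. I'll score coded slides and calculate the percentage of ciliated stem cells for each mouse. A clear drop in flox/flox relative to +/+ will confirm the deletion.
4. In the injury cohort, I'll record tetanic force beforehand and on days 7 and 14, dividing each later reading by that mouse's baseline.
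5. After the last recording, I'll section the muscles, outline the fibers with laminin staining, and measure centrally nucleated fibers blind. Each mouse will contribute one summary value.
6. I'll compare knockouts with +/+, then heterozygotes with +/+, giving confidence intervals for each outcome.

If heterozygotes have both fewer cilia and less force, I won't write that one causes the other, since that link remains unproven.

Pooling would be defensible only if our heterozygotes closely matched +/+ in both ciliation and force while the knockouts lost cilia. I don't expect that here, and a noisy comparison wouldn't count as a match. The protocol will list three groups, with Cre-positive +/+ as the reference.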